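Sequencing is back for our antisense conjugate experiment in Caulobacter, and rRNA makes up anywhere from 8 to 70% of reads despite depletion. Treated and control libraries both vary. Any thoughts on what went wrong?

My best bet is inconsistent depletion from probes that match Caulobacter poorly. Since controls vary too, the conjugate is an unlikely cause. Map the leftover reads across the rRNA operons, then compare with your prep records.

- Peaks in the same regions suggest probe gaps, so use Caulobacter-specific probes, including 5S.
- Even coverage that tracks input or batch suggests overloading or handling. Equalise inputs by Qubit, well below the kit maximum, and avoid transferring capture beads.
- More rRNA in degraded or low A260/230 samples points to RNA quality, so re-extract or clean up, respectively.

Trial the fix on your best and worst samples, falling back on RNase H with custom tiled oligos. Your existing libraries may only need topping up to around 5 million non-rRNA reads each, provided they don't cluster by rRNA fraction after filtering.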